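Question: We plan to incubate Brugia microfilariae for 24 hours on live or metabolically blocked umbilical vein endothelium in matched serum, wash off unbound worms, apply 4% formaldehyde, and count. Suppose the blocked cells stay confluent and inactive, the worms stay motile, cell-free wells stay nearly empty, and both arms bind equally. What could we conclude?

Best answer: A processed baseline can mislead when the processing adds to the outcome and masks a real difference. Here the candidate is formaldehyde. Fixing endothelium beforehand can raise worm attachment tenfold or more, unlike azide inactivation, although reports conflict and anyone using prefixed cells should check.

That requires free worms to encounter a fixed surface. Yours will be gone before the fixative arrives, so it cannot recruit any more.

Read the result normally. Calculate the log ratio of blocked to live counts for each independent experiment. If the 90% confidence interval lies within your preset equivalence margin, conclude that attachment doesn't need ongoing endothelial metabolism, and keep the fixation step as planned.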